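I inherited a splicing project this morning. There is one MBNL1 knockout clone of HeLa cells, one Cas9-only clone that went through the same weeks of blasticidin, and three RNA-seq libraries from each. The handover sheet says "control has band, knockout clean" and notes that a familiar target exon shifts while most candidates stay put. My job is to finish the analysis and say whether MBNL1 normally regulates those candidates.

The word "normally" refers to parental HeLa, which nobody has measured here. Selection can leave a control with a visible band and only a fraction of the starting protein. The familiar exon may simply need very little MBNL1, so its response cannot vouch for the others. Nor can triplicates, which all share the same clone.

My first task is therefore a quantitative western. I'll grow parental cells, the knockout and every available control together, then compare loading-corrected bands with a halving series of parental extract. Low expression has been seen in only one line that I know of, and ours may be fine.

Next I'll calculate inclusion as included/(included + skipped), since raw junction counts also track expression. I'll confirm several known exons by RT-PCR, using parental cells and controls with parental amounts of MBNL1.

Should the parent differ from both original clones, graded re-expression up to its level will test dosage. Compensation, perhaps by MBNL2, is also possible, so I'll add a short knockdown in parental cells.

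Meanwhile, my draft will say that these clones show no detectable difference at the candidates, leaving regulation at normal abundance open.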